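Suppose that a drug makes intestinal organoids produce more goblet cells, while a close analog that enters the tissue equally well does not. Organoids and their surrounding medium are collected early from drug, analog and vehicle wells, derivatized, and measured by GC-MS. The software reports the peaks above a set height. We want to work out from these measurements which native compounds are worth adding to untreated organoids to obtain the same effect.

Reading the greatest tissue gains as the best candidates confuses accumulation with activity. For an intracellular amount N,

dN/dt = synthesis + uptake − consumption − export.

Raising export can thus lower N while increasing the signal outside. A released amount Q raises the medium concentration by only Q/V, where V is the medium volume. If V is a thousand times the cell volume, the dilution is a thousandfold, and the peak may go unreported. It follows that we should keep both signs of change and integrate each candidate's characteristic ion at its retention time in the raw medium runs, without a height limit. A rise promotes it, while nondetection settles nothing.

Now write each response as

drug − vehicle = (analog − vehicle) + (drug − analog).

The first term occurs without extra goblet cells. The best candidates therefore have that term near zero, with the drug differing from both controls by ANOVA and Tukey's test. This criterion outranks magnitude.

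The balance also allows consumption to explain a fall, and experimental support is limited. Test the exact compounds across doses for goblet cells and viability.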